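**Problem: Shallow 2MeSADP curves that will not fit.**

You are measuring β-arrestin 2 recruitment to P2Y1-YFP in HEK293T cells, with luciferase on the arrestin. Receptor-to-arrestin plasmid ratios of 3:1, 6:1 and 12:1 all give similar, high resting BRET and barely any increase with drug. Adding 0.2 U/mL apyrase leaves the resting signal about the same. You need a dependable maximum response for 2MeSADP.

**Likely cause:** All three ratios lie on one plateau. P2Y1 has constitutive activity, and at these levels it has engaged most of the available arrestin before dosing. Apyrase degrades released nucleotides but cannot stop a receptor activating by itself. It also does not fully exclude local nucleotide release.

**Confirmation:** Apply the inverse agonist MRS2500 at 10 µM. A clear fall in BRET supports prior recruitment.

**Remedy:** Widen the series to run from 10:1 down to 1:100 in half-log steps. Change only the receptor plasmid, replacing it with empty vector, and leave arrestin at a low amount that gives reliable, constant luminescence. At every ratio, compare vehicle with 10 µM 2MeSADP and with MRS2500 after 15 minutes. ΔBRET is acceptor/donor emission with ligand minus acceptor/donor emission with vehicle.

As receptor decreases, expect the resting signal and the MRS2500 effect to shrink while the agonist response opens up. Measure your maximum where positive ΔBRET is largest and repeats between transfections. Keep the high ratios for inverse agonist curves.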